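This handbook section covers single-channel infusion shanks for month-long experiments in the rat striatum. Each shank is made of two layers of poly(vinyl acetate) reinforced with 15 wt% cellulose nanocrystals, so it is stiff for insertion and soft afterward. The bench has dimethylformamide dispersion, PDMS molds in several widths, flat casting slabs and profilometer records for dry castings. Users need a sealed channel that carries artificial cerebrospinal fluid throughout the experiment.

1. Select ridges about 50 µm wide, because even pressed 100 µm channels can stick shut in tissue. Animal evidence is limited, so verify flow with your depth and cover thickness.
2. Cast both layers and remove the solvent under vacuum at 60 °C for one week.
3. **Press before peeling.** Hold each layer on its mold or slab between PTFE sheets at 90 °C for one hour. Unpressed grooves profile better but retain just 25–50% of their depth after soaking and bonding. As no pressure is established, adopt the lowest at which test pieces survive bonding.
4. Cool and release the layers. Water droplets help brittle films come free; follow them with 30 minutes under vacuum at 60 °C.
5. Soften the layers overnight in 20 °C deionized water, align them, and seal at 50 °C for 15 minutes.
6. Measure cross-sections of sealed spares, since dry profiles miss the deformation.
7. Inject air into every shank underwater. Reject it if the outlet gives no bubbles, indicating blockage, or if bubbles appear elsewhere, indicating leakage.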